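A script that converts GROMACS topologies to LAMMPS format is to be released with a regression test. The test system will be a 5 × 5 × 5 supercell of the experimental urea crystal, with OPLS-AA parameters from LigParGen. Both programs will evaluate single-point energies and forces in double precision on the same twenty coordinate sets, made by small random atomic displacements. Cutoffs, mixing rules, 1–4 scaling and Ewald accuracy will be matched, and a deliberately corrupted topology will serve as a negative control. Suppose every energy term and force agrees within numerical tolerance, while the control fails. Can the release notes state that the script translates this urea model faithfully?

A single-point calculation registers the potential energy and its gradient at one set of coordinates. A faithful translation means that LAMMPS has received the same physical model as GROMACS. To get from one to the other, the coordinates must expose any mistranslated parameter, and every part of the model must enter the calculation.

Could the crystal hide an error? Urea is planar there, so torsions and impropers could sit at stationary points, and symmetry could cancel forces. But random displacements break both planarity and symmetry, and double precision resolves the small contributions that result. With twenty configurations of 250 molecules, compared term by term and force by force, accidental agreement is not a serious concern.

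Could the comparison pass regardless of its input? The corrupted topology shows that it can fail. Matching cutoffs, mixing rules, 1–4 scaling and Ewald accuracy also leaves little room for a difference in settings to offset a conversion error. Urea does leave some features unexercised. Its 1–4 pairs all involve hydrogens that normally have no Lennard-Jones interaction in OPLS-AA, for example. That would matter for a claim about other molecules, but this claim concerns only urea.

Does everything in the topology enter an energy or a force, then? Charges, Lennard-Jones parameters, bonded terms and exclusions do. Masses do not. The script could give nitrogen the mass of carbon and pass every comparison, while the resulting simulation had the wrong vibrational frequencies and mass density. Nothing suggests that this has happened, but GROMACS allows masses on individual atoms while LAMMPS usually assigns them by type, so there is a real conversion step that the test cannot see.

Add one assertion that each atom's mass, as loaded by LAMMPS, equals its GROMACS value. If any differ, fix the mapping and rerun the test. If they match, the release notes can state that the script translates this urea model faithfully under the stated settings.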